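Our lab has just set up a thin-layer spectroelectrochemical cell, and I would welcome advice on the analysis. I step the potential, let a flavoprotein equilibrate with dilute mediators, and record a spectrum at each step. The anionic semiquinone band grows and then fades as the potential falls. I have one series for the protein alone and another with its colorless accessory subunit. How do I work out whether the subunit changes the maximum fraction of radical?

The usual first move is to fit both series with the free protein's three redox spectra. However, a subunit can stabilize more semiquinone while reducing its absorbance per molecule. You would then underestimate the stabilization, or even reverse its sign. This has been seen in only one pair of proteins, so establish its size and direction in yours.

Outside the cell, titrate the flavoprotein anaerobically with dithionite until absorbance near 377 nm is greatest. Record it and the subunit separately, then mix them at your cell's concentrations with no additional reductant. Compare the mixture with the sum, corrected for dilution. Check spins before and after by electron paramagnetic resonance (EPR), because binding could also shift the redox equilibrium.

For the answer itself, poise samples with and without subunit at matching potentials spanning each maximum, and freeze them anaerobically. Calibrate their EPR double integrals against a known spin standard, keeping conditions identical and nonsaturating. Include mediator-only blanks, since mediators can form radicals. Divide flavin radical concentration by total flavin and compare the maxima. Keep the optical fit if spectra prove additive in all relevant redox states.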